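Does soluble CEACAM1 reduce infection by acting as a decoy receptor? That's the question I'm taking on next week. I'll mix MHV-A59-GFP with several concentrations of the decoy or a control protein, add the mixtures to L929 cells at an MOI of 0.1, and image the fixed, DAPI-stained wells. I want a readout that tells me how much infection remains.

Before I equate less green with less infection, I have to allow for syncytia that show no GFP. They do turn up in these cultures, probably because GFP is lost during cell death, though whether they're a trickle or a large share is unknown. Missing them could distort the decoy's apparent effect.

Timing comes first. Two days of hourly GFP and Annexin V imaging will let me pick an endpoint with GFP near its maximum, roughly 20–24 hours, and death still low.

Even then I'll search the DAPI channel independently for tightly packed nuclei spanning more than 40 μm. That catches dark clusters whether they faded or never glowed. I'll trust the detector once it agrees with what I see, finds little in mock wells, and falls toward mock levels with 10 μM remdesivir.

The deciding comparison is dark clusters in infected versus equally crowded mock wells, backed by antigen staining if possible. No difference means I retune. Very few means GFP and nuclear counts will do. Many, confined to infected wells, means syncytium counts go beside GFP area and cell number in my decoy results.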